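It is easy to assume that equal doses of azide affect yeast equally. In fact, particles inside the cells slow much less if a sugar-free wash comes first. Direct dosing probably causes more acidification, but the wash's protection is unexplained. More generally, what cells have just been through alters how they meet a challenge.

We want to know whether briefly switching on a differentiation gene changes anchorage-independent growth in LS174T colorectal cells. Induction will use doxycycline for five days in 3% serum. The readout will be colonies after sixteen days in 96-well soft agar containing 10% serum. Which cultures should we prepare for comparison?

This protocol also has a preparatory step that could leave a lasting physiological mark.

- The sugar-free wash corresponds to induction in reduced serum.
- The standard azide dose corresponds to the standard agar.
- Particle movement corresponds to colony count.

Against ordinary stock, the gene could be blamed for a loss due to feeding. Against matched cells alone, a loss could be invisible or a gain overstated.

For this line, the particular fact is that five days in 3% serum reduces colonies to few or none, with no rescue by 10% in the agar. Its mechanism is unknown. Merely keeping the protocol constant would therefore leave a nearly empty baseline. Prepare induced and uninduced cells in both 3% and 10%, fixed from seeding, and plate 5,000 viable cells per well in triplicate. Confirm that uninduced 10% cells grow, then judge induction within each serum level.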